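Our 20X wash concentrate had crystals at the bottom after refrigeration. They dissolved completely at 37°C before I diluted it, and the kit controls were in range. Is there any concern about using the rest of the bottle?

No, the rest should be fine. Salts commonly crystallise out of cold 20X wash buffer, and warming is the standard remedy. Because everything dissolved before you took any out, the remainder is still at the right strength, and your controls support that.

Store it tightly capped at room temperature if the insert allows. Otherwise, warm and mix it whenever crystals return, and let the diluted buffer reach room temperature before washing.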